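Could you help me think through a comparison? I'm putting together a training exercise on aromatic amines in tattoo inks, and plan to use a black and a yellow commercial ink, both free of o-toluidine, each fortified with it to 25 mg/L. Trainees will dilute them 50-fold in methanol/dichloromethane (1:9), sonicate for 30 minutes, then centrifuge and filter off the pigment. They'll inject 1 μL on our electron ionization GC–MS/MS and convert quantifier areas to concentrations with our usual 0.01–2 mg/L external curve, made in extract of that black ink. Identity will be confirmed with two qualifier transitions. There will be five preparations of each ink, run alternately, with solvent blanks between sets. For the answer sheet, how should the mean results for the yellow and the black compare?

The curve is made in black ink extract but will also be used for the yellow, so the question is whether the two extracts give different responses to the same amount of o-toluidine. For that to matter, something surviving the clean-up would have to change how much amine reaches the detector, or add to its signal.

There is little scope for that here. Electron ionization is far less prone to suppression than electrospray. The usual matrix effect in GC comes from co-extracted material masking active sites in the inlet, and it is most evident when trace samples are compared with standards in pure solvent. Your standards and both samples all contain ink matrix, diluted 50-fold and with the pigment removed. The expected extract concentration is 0.5 mg/L, fifty times your lowest standard and comfortably within the curve. The qualifier transitions guard against an interfering peak, and alternating the inks spreads any drift across both. This small amine is also very soluble in the extraction mixture, so recovery should be high from each. Any remaining difference between the inks is likely to be modest and comparable to ordinary preparation scatter.

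For the answer sheet, the yellow and black means should be about the same, each close to 0.5 mg/L in the extract and 25 mg/L in the ink after multiplying by 50. As a rough guide, agreement within 10–15% is reasonable for trainees.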